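Lifeact-GFP is meant to show where actin lies in living cells. In a misshapen fission yeast mutant, it also partly corrects cell shape, probably by altering actin dynamics, and may thereby hide a supplement's benefit. A reporter that lessens a defect leaves less for any treatment to correct.

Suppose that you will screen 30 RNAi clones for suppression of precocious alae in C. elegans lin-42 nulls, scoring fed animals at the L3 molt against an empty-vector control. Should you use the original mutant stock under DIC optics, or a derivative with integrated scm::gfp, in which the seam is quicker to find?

The second option puts a probe in the responding tissue of every group, where it can move the baseline for them all.

| Part | Yeast | Worm |
|---|---|---|
| Probe | Lifeact-GFP | scm::gfp |
| Defect reduced | Abnormal shape | Early alae |
| Effect at risk of being missed | Supplement's benefit | Suppression by RNAi |

The mechanisms need not match, but scm::gfp is known to remove nearly all precocious alae from lin-42 nulls. Real hits would therefore resemble the empty-vector control.

Choose the original stock. Score about 20 animals per clone for strong suppression, separating absent, partial and complete alae. If you need fluorescence, try elt-5::his-24::mCherry, which spares the phenotype, and compare it with unmarked mutants under your screening conditions first.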